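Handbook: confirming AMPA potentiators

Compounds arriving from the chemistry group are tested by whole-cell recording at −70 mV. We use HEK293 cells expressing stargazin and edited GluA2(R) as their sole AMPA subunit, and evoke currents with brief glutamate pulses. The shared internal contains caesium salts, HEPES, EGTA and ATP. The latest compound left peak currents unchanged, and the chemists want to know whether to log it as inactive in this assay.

Rejecting this result as a polyamine washout artefact would be a mistake. That problem arises when dialysis unblocks calcium-permeable AMPA receptors, enlarging currents before the drug arrives. In CA1 neurons, 100 µM pipette spermine guards against it even at −70 mV, and can reveal enhancement by tianeptine or δ agonists. Reports are mixed, so neuronal users should compare both internals themselves. Here, every receptor contains edited GluA2 and has little polyamine block to lose.

1. Keep the shared internal, because adding spermine should make little difference to these channels.
2. Inspect baseline amplitude and series resistance, because ordinary rundown or worsening access can conceal a modest increase.
3. Divide each cell's response in compound by its own baseline, and compare with vehicle cells to account for drift.
4. Confirm that a known potentiator such as cyclothiazide works, which shows that the rig can deliver a drug and detect enhancement.
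5. If these checks pass, log no detectable effect on peak current. State the subunit and concentration, since the conclusion covers only those conditions.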